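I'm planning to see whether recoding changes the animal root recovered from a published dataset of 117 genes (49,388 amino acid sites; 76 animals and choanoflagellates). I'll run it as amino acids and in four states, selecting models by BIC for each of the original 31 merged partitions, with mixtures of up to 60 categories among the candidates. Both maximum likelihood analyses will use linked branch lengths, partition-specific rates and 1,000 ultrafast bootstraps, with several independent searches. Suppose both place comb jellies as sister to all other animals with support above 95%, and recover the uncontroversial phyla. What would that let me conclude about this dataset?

The detail that stands out is the reuse of 31 merged partitions for 117 genes. Genes within a partition share a model and a rate multiplier, so one could ask whether forcing them together distorts the root.

For that to matter, the merging would have to conceal differences that systematically favour one root. Here each partition averages about four genes and 1,600 sites, and merging normally groups genes because they fit similar models and rates. You are also selecting the models afresh. Among-site rate variation can absorb much of the remaining difference in speed, while profile mixtures, where selected, allow sites within a partition to prefer different amino acids. Those site-level preferences matter more for long-branch attraction than the exact gene boundaries do, and longer partitions give BIC more evidence with which to justify a rich mixture. Finally, both analyses use the same scheme, which is what you want when isolating the effect of recoding. I would keep the partitions.

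You could therefore conclude that this dataset strongly supports comb jellies as sister to all other animals under your selected models, and that the result is robust to this four-state recoding. Ultrafast bootstrap values above 95% on the branch uniting the remaining animals count as strong support, agreement among independent searches makes a poor local optimum unlikely, and recovery of the accepted phyla shows that the recoded data retain useful signal.

It would also mean that the placement doesn't depend on substitutions within the recoded groups, since changes between groups are sufficient to recover it. That is a finding about this alignment and modelling framework, which alone cannot settle the true history of animals, but it answers the question you set: recoding did not change the root.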